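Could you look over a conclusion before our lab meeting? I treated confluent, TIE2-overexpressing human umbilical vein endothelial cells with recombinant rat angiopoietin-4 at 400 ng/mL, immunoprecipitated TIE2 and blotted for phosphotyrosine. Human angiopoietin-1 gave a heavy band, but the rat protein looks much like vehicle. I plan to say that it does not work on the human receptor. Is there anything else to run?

Hold that conclusion until you have imaged the junctions. A weak angiopoietin may activate only a small TIE2 pool at cell-cell contacts, which your blot averages with all the unstimulated receptor.

Treat confluent coverslips for one hour with rat ligand, vehicle or angiopoietin-1. Co-stain total TIE2 and phospho-TIE2 (Tyr992). Outline several hundred junctions per condition with the phospho channel hidden, subtract background, and divide phospho by total signal in each. A ratio consistently above vehicle across at least three independent experiments means the ligand is active, however flat the blot.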